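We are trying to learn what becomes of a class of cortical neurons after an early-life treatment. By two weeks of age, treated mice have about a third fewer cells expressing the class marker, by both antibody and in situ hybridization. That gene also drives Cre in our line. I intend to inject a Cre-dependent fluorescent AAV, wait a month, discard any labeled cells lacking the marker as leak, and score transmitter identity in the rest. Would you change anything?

Yes, keep the marker-negative cells. Cre can remain in neurons whose marker recently became undetectable, so your filter could remove the very cells that changed and badly understate the effect.

First, establish which cells you can reach. In treated and control mice of injection age, pair a Cre antibody with the marker antibody, and separately with the marker probe. Calculate the proportion of Cre-positive cells lacking the marker in each animal. Controls give the driver's baseline mismatch. An increase after treatment, without a drop in Cre-positive cells, means affected neurons remain accessible.

Next, inject at that age, since nobody knows how long Cre lingers. A herpes simplex vector lets you collect in about three days, whereas AAV takes weeks to peak. Count every labeled neuron, then classify it by marker and transmitter.

Finally, measure leak in Cre-negative littermates, and assess death with apoptosis staining and total neuron counts. Divide the excess of labeled, marker-negative cells over controls by your labeling efficiency. If this falls short of the regional loss of marker-positive cells, some affected neurons probably escaped labeling.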